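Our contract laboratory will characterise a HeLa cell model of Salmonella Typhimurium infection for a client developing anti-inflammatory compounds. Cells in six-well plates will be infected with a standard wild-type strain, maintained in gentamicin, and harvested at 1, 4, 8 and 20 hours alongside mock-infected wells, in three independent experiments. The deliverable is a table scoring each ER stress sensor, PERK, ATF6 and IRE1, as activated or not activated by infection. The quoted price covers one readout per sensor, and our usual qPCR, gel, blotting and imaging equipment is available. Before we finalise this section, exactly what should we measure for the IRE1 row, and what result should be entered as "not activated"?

Your table makes a claim about the sensor itself, so it matters which of IRE1's activities stands in for it. IRE1 clusters and autophosphorylates, its nuclease splices XBP1 mRNA, and it can also recruit TRAF2 to drive JNK and NF-κB signalling. XBP1 splicing is the usual readout because it is cheap, sensitive and specific, and under chemical ER stress it tracks phosphorylation well.

That coupling is less assured during infection. Salmonella delivers effectors that remodel host signalling over many hours, and phosphorylated IRE1 need not produce much spliced XBP1, although results on this differ between laboratories. A positive splicing result would be convincing, but a negative could lead you to dismiss a sensor that is engaged in the inflammatory signalling your client cares about. XBP1s protein and its target genes share that weakness, while JNK and NF-κB respond to Salmonella through too many other routes.

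Phosphorylation is closer to the claim you are selling. Phospho-Ser724 antibodies can be unreliable at endogenous levels, but a Phos-tag gel probed for total IRE1α gives the shifted fraction and allows for changes in abundance. Uninfected cells will dilute the signal, as with any bulk measurement, so the score describes the culture. Your four harvests cover early and late responses, and matched mocks account for gentamicin and handling.

Measure the phosphorylated fraction of IRE1α by Phos-tag immunoblot, including a thapsigargin-treated positive control and a phosphatase-treated lysate to identify the shift. Enter "not activated (no increased phosphorylation detected)" only when both controls work and no time point shows a reproducible increase over matched mock across the three experiments. I am moderately sure of this choice; activation without splicing is a risk here rather than an established fact.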